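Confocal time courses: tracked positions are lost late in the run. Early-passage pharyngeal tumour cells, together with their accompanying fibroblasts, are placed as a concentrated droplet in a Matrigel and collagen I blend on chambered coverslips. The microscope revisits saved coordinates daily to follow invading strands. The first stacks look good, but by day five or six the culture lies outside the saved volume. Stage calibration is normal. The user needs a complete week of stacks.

Likely cause: The fibroblasts are hauling on the collagen and collapsing the gel. Look for matrix that has drawn away from the chamber wall. Widening the scan cannot rescue the measurement, because the specimen itself is deforming.

Remedy: Recast with Matrigel alone at 4 mg/mL. Merely reducing the collagen is unreliable, since even 0.375 mg/mL can cause contraction. Allow the base two hours to set, then deliver 5,000 cells in 5 µL into a small, unset layer of the same gel.

Change the medium as well, or expect small clusters with few strands. Culture cancer-associated fibroblasts in DMEM/F12 with 10% fetal bovine serum until 80–90% confluent. Clear their supernatant by centrifugation and 0.22 µm filtration, then combine it 1:1 with complete Endothelial Cell Growth Medium 2. This encourages invasion while sustaining the fibroblasts.

Verification: The recipe has limited testing and was designed for 96-well plates, so adjust the gel volume to cover your chamber. Before booking the microscope again, confirm that an untreated chamber holds its shape for seven days without fibroblasts spreading over the glass.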